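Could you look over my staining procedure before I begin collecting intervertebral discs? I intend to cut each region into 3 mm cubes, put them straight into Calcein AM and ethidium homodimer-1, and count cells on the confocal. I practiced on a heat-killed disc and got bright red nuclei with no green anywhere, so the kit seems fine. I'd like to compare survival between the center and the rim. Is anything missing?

Your only control is dead, so it would look identical if calcein never reached a cell. In outer annulus, even cubes that small can admit ethidium while living cells stay dark, turning roughly 90% viability into a few percent.

Before adding dyes, incubate all cubes, including controls, in 1 mg/mL Collagenase P for 1 hour at 37°C. Include freshly dissected tissue from each region and calculate 100 × green/(green + red). Compare center and rim once every fresh region clears about 85%. If one falls short, work on penetration first.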